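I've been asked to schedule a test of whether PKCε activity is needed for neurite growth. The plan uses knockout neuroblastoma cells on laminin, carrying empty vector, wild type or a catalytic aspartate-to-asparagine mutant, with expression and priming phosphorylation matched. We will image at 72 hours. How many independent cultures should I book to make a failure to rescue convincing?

Before counting cultures, I notice that every one would use the same altered protein to represent the loss of a single function. A protein's activities lean on common structure, so damage can travel. I remember this from deletion mapping: cutting out a large piece can silence an intact neighbouring segment, possibly by distorting it, and the missing piece wrongly looks essential.

If my substitution also upsets a conformation that partners recognise, neurites could stay short for that reason. Extra replicates would only make me more confident in wrongly blaming catalysis.

One non-rescuing mutant can't establish that activity is needed, even when primed. PKCα D463N holds ATP over 1,000-fold more weakly than wild type and can behave abnormally in cells, whereas D463H, just as inactive, matches or exceeds wild-type behaviour. Findings vary among labs, and histidine needn't be best in PKCε, so I must measure.

I'll first book time to make a second inactive substitution, titrate ATP binding, and compare each mutant's activation-induced turnover with wild type. Then I'll pilot all four groups at matched protein levels, and use that variation to set the number of cultures.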